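Glance at one Raman band and you may call a drug precipitate amorphous when it is crystalline. The band matches the melted drug, but an unfamiliar crystal form can put a band there too. You need a test of order, such as diffraction.

Or take a disordered protein secreted by yeast. Proteases shorten it while attached sugars slow it on a gel, so a fragment passes for full length until you examine its ends. Each time, different things give one reading.

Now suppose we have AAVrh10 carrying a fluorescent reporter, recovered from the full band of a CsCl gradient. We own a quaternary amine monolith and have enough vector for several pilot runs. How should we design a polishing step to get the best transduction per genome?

Density is our Raman band, and a lone elution peak could flatter us as the gel did. In AAV8 and AAV9, some full capsids expose the negatively charged N-terminus of VP1. In AAV8 they survive CsCl banding and seem less potent. They largely hide in the main peak without magnesium, but elute separately, later, with 10 mM MgCl₂.

For rh10 this is only a suspicion, so compare 2, 5 and 10 mM at pH 9.0, running to about 250 mM NaCl. Probe intact particles with an antibody to VP1's unique region, using capsids heated at 60°C for 15 minutes as the positive control. Choose the best-resolving concentration, and drop any late fraction that transduces worse at matched genome doses.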